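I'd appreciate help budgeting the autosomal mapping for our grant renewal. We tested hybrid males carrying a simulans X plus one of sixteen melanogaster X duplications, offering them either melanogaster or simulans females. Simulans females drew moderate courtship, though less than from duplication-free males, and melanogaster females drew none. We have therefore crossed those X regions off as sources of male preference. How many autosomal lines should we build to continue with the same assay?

No line courted melanogaster females at all, which means your assay may be unable to register a single segment's effect. Rejection probably involves redundant cues, and autosomal lines could return the same zeros. Budget first for retesting the X.

Pilot F1 hybrid females, which bear the melanogaster pheromone but are less strongly rejected. Your duplication-free males should court them sometimes while clearly favoring simulans, and hybrids with a whole melanogaster X should reverse that order.

Next, divide each line evenly between F1 and simulans females. Plan on roughly 80 males per target to catch a large reversal, or about 2,560 trials altogether. Compute each line's F1 fraction minus its simulans fraction, and seek positive values using Fisher's exact test with Holm correction. Let the other duplication lines be the benchmark, since your carriers' lower courtship can make them look shifted against duplication-free males. Follow up with pheromone-perfumed versus solvent-treated simulans females.

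This approach has a short track record, so size the autosomal panel after seeing these rates. Even then, leave negative X regions open, because duplications miss recessive alleles.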